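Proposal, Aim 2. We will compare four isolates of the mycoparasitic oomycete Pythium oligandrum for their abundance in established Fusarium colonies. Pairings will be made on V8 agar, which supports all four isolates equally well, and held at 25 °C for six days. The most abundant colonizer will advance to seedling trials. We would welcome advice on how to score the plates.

Review. One might fear that the medium favours a particular isolate, but you have already excluded that.

My concern is that the invader will occupy a mat with a top, a middle and a bottom, of which a visual score samples only the top. Such scores overlook concealed growth and differences in density. This is established for Trichoderma, which can enter a colony along the agar and can differ in abundance at similar coverage. Your organism is unrelated, so I can only suspect the same. If it behaves that way, an isolate that thrives under the Fusarium would look poor and never reach the seedlings.

I recommend measuring DNA from whole colonies, with photographs alongside. Remove all mycelium within the Fusarium margin, including the layer lying on the agar. Weigh and homogenize each plate's harvest, and extract a weighed portion. Use absolute qPCR with primers specific to P. oligandrum, verifying equal target copy number among isolates and no signal from Fusarium alone. Vertical sections of spare plates, together with any mismatch between copies and coverage, should show whether the suspicion is justified. Choose the isolate on log10 copies per colony.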